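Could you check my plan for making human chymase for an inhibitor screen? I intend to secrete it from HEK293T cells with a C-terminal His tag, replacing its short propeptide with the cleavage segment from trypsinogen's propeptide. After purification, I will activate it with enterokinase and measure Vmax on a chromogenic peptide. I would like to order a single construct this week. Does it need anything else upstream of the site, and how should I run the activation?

Activity measured from an activated zymogen depends on folding, purity and access to the site, as well as on the cleavage sequence. In secreted trypsin-family zymogens, a new site used in place of trypsinogen's acidic propeptide can give low activity and look worse than it is. That is the reason for keeping the acidic segment upstream when changing to an activator such as prostate-specific antigen.

Your activator is enterokinase, so the acidic segment is your new site. Plain replacement already puts it in the construct, and activation by enterokinase is exactly what you want. You can follow the ordinary procedure.

1. Arrange the construct as signal peptide, enterokinase-cleavable acidic segment, mature chymase and His tag. Check that the cut falls immediately before the mature N-terminal isoleucine, with no extra residues from cloning.
2. Transfect the cells and blot the medium for the tag to confirm secretion.
3. Purify the protein on nickel resin and exchange it into a buffer compatible with both enzymes. Check purity on a gel and measure the concentration, so that activity per milligram is meaningful.
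4. Split a small sample into equal portions. Treat one with enterokinase under the supplier's recommended conditions, and incubate the other in buffer alone.
5. Sample both over time and compare Vmax, since untreated zymogen can have some background activity. Include enterokinase alone with the substrate to confirm that it contributes no signal.
6. Choose the shortest incubation at which activity levels off, and activate the main batch that way. If activity stays low, check the enterokinase on a control peptide and confirm that your protein is being cleaved.
7. Remove the enterokinase before screening, or carry the same amount through your controls.

You need no additional upstream segment and no second design for comparison. Order the single construct as planned.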